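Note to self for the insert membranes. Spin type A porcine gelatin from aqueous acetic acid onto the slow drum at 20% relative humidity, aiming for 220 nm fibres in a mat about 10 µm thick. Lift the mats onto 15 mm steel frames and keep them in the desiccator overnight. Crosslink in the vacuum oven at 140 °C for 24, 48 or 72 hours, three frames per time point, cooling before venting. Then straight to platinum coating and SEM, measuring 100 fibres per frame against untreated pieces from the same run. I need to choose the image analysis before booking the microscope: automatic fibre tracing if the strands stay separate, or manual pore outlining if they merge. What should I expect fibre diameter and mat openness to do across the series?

The strands can merge only if the gelatin becomes soft enough to flow, so I would first compare your oven with its softening point. Thoroughly dry gelatin typically has a glass transition near 200 °C, well above 140 °C. Water lowers that considerably, and gelatin holding around 10% could soften during heating. But you are spinning at 20% humidity, desiccating overnight and heating under vacuum. Even assuming a slow diffusion coefficient of 10⁻¹⁶ m²/s, water crosses a 110 nm radius in about two minutes, and a porous 10 µm mat adds little resistance. Drying should be well ahead of heating. Residual acetic acid leaves more slowly, but it would have to remain in substantial amounts after all that to close the gap.

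Could the crosslinking itself change the fibres? It condenses a small fraction of the side groups, releasing very little mass. If you also lose an assumed 5–10% of the volume as bound water, the diameter falls by about 2.5–5%, or 6–11 nm, and most of that should happen before your first time point. Your untreated pieces will also dry in the coater and microscope, narrowing the difference. With a typical spread of 50 nm, 100 fibres give a standard error of 5 nm per frame before any variation between frames, so such shrinkage would be barely detectable. Some chain scission by 72 hours is plausible, but that would make the mat brittle rather than make it flow.

The familiar swollen, fused appearance of crosslinked gelatin comes from contact with water or humid crosslinking vapour, and your samples meet neither. Cooling before venting avoids exposing hot fibres to moist air, and the frames restrain contraction. Platinum adds a few nanometres to treated and untreated fibres alike. The mats may well behave differently once wetted, but these images will not test that.

Expect separate fibres close to your untreated diameter, about 220 nm if the spinning hits its target, with essentially unchanged openness and no meaningful trend from 24 to 72 hours. I am about 90% confident of that. Book the microscope for automatic fibre tracing.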